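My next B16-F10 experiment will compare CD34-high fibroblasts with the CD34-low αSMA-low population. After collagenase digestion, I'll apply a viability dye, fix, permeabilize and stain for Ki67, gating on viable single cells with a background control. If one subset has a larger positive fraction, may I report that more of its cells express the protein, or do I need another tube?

You may report that. An extra, surface-only tube is needed when assigning CXCL12 production in these digests, because CD34-low αSMA-low fibroblasts carry most of their apparently intracellular signal on the outside. That concern involves a secreted chemokine. Your target, Ki67, is a nuclear protein that isn't secreted, so specific staining in cells that were viable at fixation reflects their own expression. Use a permeabilization buffer suited to nuclear antigens, set the gate with your control, and compare the Ki67-positive fractions across mice as planned.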